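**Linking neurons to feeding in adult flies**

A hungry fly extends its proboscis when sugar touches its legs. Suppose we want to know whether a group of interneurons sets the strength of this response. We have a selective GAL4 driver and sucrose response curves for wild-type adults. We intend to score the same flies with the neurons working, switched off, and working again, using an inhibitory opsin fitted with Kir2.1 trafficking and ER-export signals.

The most consequential choice is how much opsin to express. Copying a standard 20xUAS design can, with some proteins, disturb behavior before any light is given. Illumination may still reduce the response significantly, so the experiment appears successful while understating the neurons' role. Dark leak and protein overload are plausible causes, but neither is proven.

First, match the vector to the protein. For the bistable anion channel Aion with these signals, begin with a 5xUAS backbone such as pUAST-attB. The attP2 landing site works, though it is not known to be best. For the potassium channelrhodopsin KCR1, begin with the validated 20xUAS lines, as 5xUAS is untested. Do not rely on the mammalian Kv2.1 soma-targeting motif to improve silencing in flies.

Second, establish that unlit flies are normal. Compare retinal-fed flies carrying both driver and opsin with driver-only and effector-only controls. If their sucrose responses differ, eliminate stray light, including the microscope lamp, because slow channels integrate dim light over minutes. With a bistable channel, give closing light and test again. A persistent deficit calls for lower expression.

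Third, score extension before opening the channel, after opening it, and after closing it. For Aion, try about 5 seconds of 460 nm light at 8 mW/cm² to open it, and use 595 nm light to close it. Judge the inhibition against GtACR1 or Kir2.1 under the same driver.

Finally, keep the lowest tested expression that provides a normal baseline, adequate inhibition, and recovery. Add UAS copies only if inhibition stays weak despite sufficient retinal and light. Hold the landing site constant and repeat the baseline comparison.

Support for 5xUAS is limited to Aion in one larval neuron type, so these checks must decide its suitability for adult feeding circuits. Weak drivers or poorly trafficked proteins may need 20xUAS.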